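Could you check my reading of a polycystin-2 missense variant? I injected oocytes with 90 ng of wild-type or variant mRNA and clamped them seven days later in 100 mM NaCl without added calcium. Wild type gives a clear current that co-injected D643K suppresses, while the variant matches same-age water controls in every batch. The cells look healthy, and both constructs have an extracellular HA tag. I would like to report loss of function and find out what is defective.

The usual approach is to read a flat recording as loss of function, and its flaw is that normal polycystin-2 can look flat too. Even 90 ng gives nothing detectable at days 3–5, with current emerging around day 7. You recorded at seven days, however, and your parallel wild type works and is suppressed by D643K. Early recording is not the issue, so go ahead with the ordinary interpretation.

1. Subtract the mean same-age water current from each group at each voltage.
2. Express variant current as a fraction of wild type within each batch, and report the uncertainty across batches.
3. Stain the HA tag in unpermeabilized oocytes, and measure total protein by western blot.

Little total protein suggests poor synthesis or stability. Normal protein with weak surface staining suggests a trafficking defect, while normal staining points to gating or conduction.

Keep the wild-type background, because the activating F604P mutation can reverse the response to polycystin-1. Report loss of detectable function in oocytes under these conditions, leaving behavior in cilia open.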